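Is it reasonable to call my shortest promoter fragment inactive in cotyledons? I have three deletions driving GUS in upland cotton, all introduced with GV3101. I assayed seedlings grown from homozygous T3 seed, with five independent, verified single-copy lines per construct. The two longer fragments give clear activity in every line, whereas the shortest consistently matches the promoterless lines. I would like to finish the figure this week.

Yes, report it as having no detectable activity under your conditions. GV3101 becomes a concern in transient cotton assays, where signal depends on fresh DNA delivery and can be roughly tenfold lower than with LBA4404. There you would choose LBA4404 for sensitivity, or EHA105 with 0.01% Tween 20 to limit wound responses. Your T3 seedlings inherited their reporter, so neither delivery efficiency nor inoculation stress affects these readings. Normalize activity to protein, subtract the promoterless background, and compare constructs with independent lines as your biological replicates.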